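"No suitable guide exists" is an easy misreading of an empty search in prime editing. Designers want guides that nick DNA's second strand only after it is edited, but often look solely beside Cas9's preferred recognition motif. A weaker motif can sometimes serve. Whenever a search admits only standard cases, overlooked exceptions pass for absence.

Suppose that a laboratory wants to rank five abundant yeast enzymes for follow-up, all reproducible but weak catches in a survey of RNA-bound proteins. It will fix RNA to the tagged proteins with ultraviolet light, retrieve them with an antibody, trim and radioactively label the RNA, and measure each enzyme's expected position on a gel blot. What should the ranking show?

This search also has just one permitted address, so it favors candidates that behave conventionally. The expected position is the preferred motif, and a scarce form of an enzyme, migrating far from the rest, is the overlooked guide. An enzyme binding RNA through that form could come last, its signal credited to a contaminant. How often this happens is unknown, since the pattern rests on one protein.

The laboratory should image the entire membrane and then probe it for the tag. Radioactive bands that require both ultraviolet light and the tagged protein should be matched to tag bands of any size, and each scored against its own protein signal.

Widening this search brings a special hazard, because proteins can be cut after cells are broken. A band's presence without irradiation doesn't exclude that. Before announcing a subpopulation, especially a faster-running one, the team should test whether it accumulates in standing extract or diminishes with protease inhibitors. Enzymes with blank main bands should stay on the list as unresolved, because bound RNA can escape efficient labeling.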